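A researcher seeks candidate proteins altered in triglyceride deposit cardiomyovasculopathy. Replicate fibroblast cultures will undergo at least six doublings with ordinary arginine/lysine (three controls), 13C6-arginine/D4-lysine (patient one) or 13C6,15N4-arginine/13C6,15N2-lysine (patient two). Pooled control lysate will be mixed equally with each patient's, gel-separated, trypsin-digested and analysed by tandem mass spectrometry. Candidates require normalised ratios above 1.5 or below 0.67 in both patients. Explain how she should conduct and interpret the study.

If her list proved wrong despite agreeing replicates, I would look for something both patients share besides disease, and heavy labelling is one such thing. These isotopes have negligible effects on cell physiology, though, and deuterium's small retention shift is handled by integrating whole peaks. Six doublings leave at most about 1.6% of the original light protein, whereas reaching 0.67 from a true ratio of one would take about 20%, even before normalisation.

Conversion of heavy arginine to proline could also lower ratios in both patients while incorporation looked complete. Modest conversion would barely move most protein ratios, although proline-rich collagens are more vulnerable. Adding about 200 mg/L unlabelled proline to all media and searching for heavy proline covers this.

Keratins and serum proteins are always light, so they can appear reduced in both patients. They should affect only a few recognisable entries, which she can flag by running heavy lysate alone.

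She can go ahead with this design as a candidate screen. She should use dialysed serum, match passage and confluence, confirm incorporation above 95%, mix equal protein before the gel, and analyse each patient against the pool with the correct label settings. I would require at least two peptides and median-normalised ratios beyond her thresholds in the same direction in both patients. Those hits most likely reflect real differences between the cultures. With only two patients, she should call them candidates and confirm the leading ones by immunoblot or targeted mass spectrometry against each control separately, ideally adding further patients.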